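Why might a reagent in large excess leave its job unfinished? A compound aimed at the inward side of a membrane transporter can inhibit binding only partly, simply because too little crosses the cell membrane. With sufficient detergent to let it in, the same dose inhibits fully.

Likewise, the enzyme MboI digests DNA poorly in fixed tissue slices much thicker than 10 µm, possibly because the crosslinked material slows its entry. Thinner slices solve the problem. In each case, plenty in the bath need not mean enough at the target.

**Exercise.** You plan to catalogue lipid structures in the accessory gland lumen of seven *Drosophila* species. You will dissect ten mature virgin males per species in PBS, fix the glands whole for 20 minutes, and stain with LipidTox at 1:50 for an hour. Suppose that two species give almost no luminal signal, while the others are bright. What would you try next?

**Solution.** The gland wall separates dye from secretion, much as the membrane separates compound from transporter site. It can be dye-tight in one species and permeable in the next, so either negative could conceal abundant structures.

Mark both unknown, even if all ten males agree. Open further glands with a needle and restain, alongside a punctured positive species. Do not borrow the detergent remedy, which can strip out lipid. Check that secretion remains, and look near the puncture for stained structures. Score absence only if there are none, LysoTracker Deep Red (1:100, one hour) also finds none in opened glands, and differential interference contrast shows nothing similar to those in the bright species.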